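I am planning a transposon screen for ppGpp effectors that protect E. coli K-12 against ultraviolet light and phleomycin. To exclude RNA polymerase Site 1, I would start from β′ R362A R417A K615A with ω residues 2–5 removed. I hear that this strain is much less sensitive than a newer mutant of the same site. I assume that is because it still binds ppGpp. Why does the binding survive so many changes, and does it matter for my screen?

The difference in sensitivity is real for both of your agents, but residual binding is a hypothesis. Your allele leaves most guanine contacts in place, which makes the idea reasonable. The newer mutant, KIDQ, also elongates slightly faster, and that might account for some of the difference, though it does not further sensitize cells lacking ppGpp. We are on firmer ground with KIDQ itself. It is nearly as sensitive as a ppGpp null, chiefly because its elongating polymerase has lost any appreciable binding and response to the nucleotide.

This matters for the screen, because your allele exaggerates how much protection is left for other effectors to explain. To test your assumption, measure its ppGpp binding or ppGpp-induced pausing beside wild type, remembering that a negative nitrocellulose assay does not exclude weak binding.

Meanwhile, build KIDQ by introducing K615A, I619A, D622A and Q623A into β′, keeping ω whole. Compare it with wild type, a relA spoT null and the combined mutant at doses with countable survivors. Expect it to fall a little short of the null at low ultraviolet doses. Make the library only if a gap large enough to screen remains, and make it in KIDQ.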